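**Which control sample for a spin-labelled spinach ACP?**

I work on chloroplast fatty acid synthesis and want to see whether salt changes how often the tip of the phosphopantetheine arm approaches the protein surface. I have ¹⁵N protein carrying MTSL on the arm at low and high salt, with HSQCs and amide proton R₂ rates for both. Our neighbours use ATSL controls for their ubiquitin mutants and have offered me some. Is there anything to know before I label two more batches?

A separate ATSL batch is the customary control, but it assumes that both labels leave the arm moving alike. On this flexible tether, the acetylated head can stick, probably to the protein surface, giving two long-lived states. Your most informative peaks may split despite a single mass, and using one component roughly doubles the intensity ratio, making the tip seem too distant. This is known from just one protein, but you can avoid the risk with the tubes you already have.

Once all paramagnetic measurements are finished, give each tube a fivefold excess of ascorbic acid from a 200 mM stock and two hours at 25 °C. The reduced label differs by only a hydrogen atom. DTT and TCEP would cut it off, so avoid them. Check the pH, let the recovering peaks reach a plateau, and measure again. At each salt concentration, Γ₂ = R₂(paramagnetic) − R₂(reduced).

Finally, count peaks against a holo spectrum in the matching buffer, and discard any reference that shows doubling. Borrow the ATSL only if your protein cannot tolerate ascorbate, and hold it to that same test.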